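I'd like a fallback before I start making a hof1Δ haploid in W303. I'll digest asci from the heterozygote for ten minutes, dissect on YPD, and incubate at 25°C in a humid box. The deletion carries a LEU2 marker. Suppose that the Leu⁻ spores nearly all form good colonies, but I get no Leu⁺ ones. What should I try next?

Rough digestion or needle work would be most people's first suspect, but neither would so neatly spare the spores of one genotype. I would look instead at your definition of mild conditions, which rests entirely on the thermostat. When a mutant fails at a supposedly safe temperature, the rest of its environment may have moved the limit, and repeated cooling leaves that possibility unexamined.

The unexamined part here is YPD, on which W303 hof1Δ spores don't survive at 25°C. More tetrads would give you more wild types. Colder plates would rescue only some mutants, so you could spend weeks obtaining a few and assume that no better was possible.

Change the plate and hold the temperature. Synthetic glucose medium supports most of these spores at 25°C, although the explanation isn't known, and I would make it your first attempt. Per litre, use 6.7 g yeast nitrogen base with ammonium sulfate, 20 g each of glucose and agar, and a complete supplement mix. Include leucine, so that you can check for roughly one small mutant colony per wild-type colony after four to seven days. Once you have the mutants, streak, cross and grow them for freezing on synthetic medium at 25°C.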